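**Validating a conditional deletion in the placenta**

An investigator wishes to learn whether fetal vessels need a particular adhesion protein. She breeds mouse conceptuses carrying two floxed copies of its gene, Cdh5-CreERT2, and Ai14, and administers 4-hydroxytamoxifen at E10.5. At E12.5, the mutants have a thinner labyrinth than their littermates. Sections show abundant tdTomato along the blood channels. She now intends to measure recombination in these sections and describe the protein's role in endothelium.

The labyrinth contains two sets of blood channels, and this driver is active in the walls of both. Fetal channels are lined by endothelium. Maternal channels are bordered by sinusoidal trophoblast giant cells and the first syncytiotrophoblast layer (SynT-I), which also recombine, probably through their own Cdh5 expression. A thin labyrinth could thus reflect gene loss in trophoblast, whichever parent supplied Cre. Validation has five steps.

1. **List the exposed populations.** An E10.5 pulse marks sinusoidal giant cells, SynT-I, invasive trophoblast around decidual vessels, most fetal endothelium, and around 70% of hematopoietic progenitors. The second syncytial layer, SynT-II, remains unlabeled between two red compartments.

2. **Consider the timing.** Earlier induction does not provide specificity. An E7.5 pulse reaches little labyrinth endothelium but marks most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

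3. **Resolve the barrier.** Image tdTomato, MCT1 (SynT-I), and MCT4 (SynT-II) by confocal microscopy, with tdTomato and Endomucin or CD34 on adjacent sections. Using MCT4 as the only trophoblast marker tests just the layer that escapes labeling and wrongly certifies the driver as specific.

4. **Score populations by their markers.** The labeled fraction is the number of cells positive for both marker and reporter divided by the number positive for the marker. Syncytia are scored by length or area. Progenitors must show nuclear RUNX and c-Kit within a fetal vessel, since giant cells also carry c-Kit.

5. **Test the deletion itself.** Compare the target protein in mutants and controls in endothelium, SynT-I, and giant cells. Ai14 recombines easily, so red fluorescence does not establish loss of another allele. If trophoblast has lost the protein, this cross alone cannot assign the phenotype to endothelium.

The labeling pattern is only thinly documented. The staining should be repeated whenever the dose, stage, reporter, or Cdh5 line changes.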